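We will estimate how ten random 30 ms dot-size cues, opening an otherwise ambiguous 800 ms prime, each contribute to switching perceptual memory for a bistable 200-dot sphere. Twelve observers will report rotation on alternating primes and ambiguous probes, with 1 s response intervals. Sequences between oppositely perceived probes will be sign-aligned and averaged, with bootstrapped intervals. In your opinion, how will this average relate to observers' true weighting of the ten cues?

It helps to follow your observer through one cycle. They see a probe, carry its direction across the response interval, and meet a prime whose first 300 ms nudges the sphere one way or the other. That percept usually persists through the remaining 500 ms and influences the next probe. Cues that favoured the new direction will therefore be overrepresented on switch trials.

I did wonder whether confining cues to the onset forces an onset-shaped answer. It leaves you unable to say what a cue at 700 ms would do, but you are asking about these ten. If they are drawn independently and symmetrically, nothing in the averaging favours the first over the tenth, and an ineffective position averages to zero. Late influences would have to depend on the cue sequence to reshape the profile, in which case they are part of those cues' effect on memory.

The other concern is that memory can flip spontaneously during the ambiguous remainder, the blanks or the probe. Such switches, along with occasional response errors, contribute essentially random sequences. They could shrink the average substantially, but should leave its shape largely intact. With only a second between presentations, some history dependence is likely too, though fresh random cues are uncorrelated with that history.

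I would expect your average to be a scaled, noisy and approximately faithful picture of the ten cues' relative influence on switching. For balanced binary cues, each position's mean is directly proportional to how much that cue changes the switch probability. Read it as effective weighting: neighbouring 30 ms cues will be blurred by visual integration, and a late cue may count for little because the percept has already settled. The absolute height is not a weight, and the pooled curve will favour observers who switch often unless you average within each observer first. Your conclusion will cover the first 300 ms.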